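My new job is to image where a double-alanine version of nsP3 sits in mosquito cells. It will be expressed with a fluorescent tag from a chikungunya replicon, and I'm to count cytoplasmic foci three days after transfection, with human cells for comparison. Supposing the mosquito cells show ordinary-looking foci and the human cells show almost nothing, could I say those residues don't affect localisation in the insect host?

First I must sequence the replicon from a matching mosquito dish harvested when I image. The tag will glow whether or not nsP3 still carries the alanines. In reporter assays, a chikungunya double-alanine replicon that fails in human cells can give way almost completely to wildtype in mosquito cells by day three. If my tagged construct does that, I could be photographing wildtype protein.

I'll split each transfection between imaging and RNA dishes, extract at 48 and 72 hours, and send RT-PCR products covering both codons for Sanger sequencing. I also need the starting transcript and a minus-reverse-transcriptase control.

Wildtype peaks, even in a mixture, would mean I can't assign any cell's foci to the mutant. A fresh, checked clone would be worth a try, with its RNA sequenced in turn. Clean mutant traces might just reflect surviving input, so I'd want quantitative RT-PCR well above a polymerase-dead sample, followed by a check of the other coding sequence for compensating mutations.

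I'll label images as mutant nsP3 only for transfections whose companion dishes pass.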